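Seeing a weak bacterial extract for protein synthesis, you might assume that the cells needed more ultrasound to break them. They may have had too much. Excess energy lowers activity, possibly by releasing material that interferes.

Lung organoids can mislead you too. Removing growth signals while adding a differentiating drug gives striking markers but, for unknown reasons, can leave few intact cells to collect. A poor harvest, in either case, need not mean insufficient effort.

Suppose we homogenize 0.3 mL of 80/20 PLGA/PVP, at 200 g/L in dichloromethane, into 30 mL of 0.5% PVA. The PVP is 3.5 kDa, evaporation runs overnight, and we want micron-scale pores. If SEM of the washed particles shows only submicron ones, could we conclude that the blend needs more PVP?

No. At 1% oil, we are below dichloromethane's solubility in water, roughly 1–1.5%, and so are driving solvent extraction hard. That is our excess ultrasound. It may solidify droplets before PVP gathers into large domains, though this explanation is untested. We would be rejecting an adequate blend.

This very composition gives submicron pores at 1%, micron-scale pores at 2–2.5%, and small pores or none from 3%. Notice that the window lies above saturation, and that fine pores occur on both sides. So keep the blend, and compare 0.45, 0.6, 0.75 and 0.9 mL per 30 mL by SEM. If you then want larger pores, hold at 2% and raise the PVP fraction.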